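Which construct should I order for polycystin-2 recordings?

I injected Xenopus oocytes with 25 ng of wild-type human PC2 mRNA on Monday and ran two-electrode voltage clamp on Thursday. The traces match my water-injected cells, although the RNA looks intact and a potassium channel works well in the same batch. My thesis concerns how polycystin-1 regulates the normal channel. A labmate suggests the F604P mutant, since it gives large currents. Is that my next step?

Keep your construct, inject 90 ng and record on day 7. Wild-type PC2 can give measurable current by itself at that point, although even 90 ng looks silent on days 3–5. Slow delivery to the surface might be why, but that is unproven.

F604P could give your thesis the wrong answer. Polycystin-1 bearing an immunoglobulin kappa signal peptide roughly doubles wild-type current and lessens outward rectification. With F604P, it lowers inward current and increases rectification.

Here is what I would do.

1. Inject 50 nL at 1.8 µg/µL, with plenty of spares and water controls. In the first batch, also try 30, 60 and 120 ng. Limit any F604P to 30 ng, since 60 ng can kill most cells.
2. Culture for a week. ND96 with antibiotic at 16–18 °C is conventional, though not validated for this purpose.
3. Sample days 5 and 7, and keep the condition in which healthy cells clearly exceed same-age controls.
4. Use buffered 100 mM NaCl without added calcium, which would reduce the current. From −50 mV, apply 400 ms steps from −100 to +100 mV in 20 mV increments, reading the end of each.
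5. Exclude leak by co-injecting dominant-negative D643K at 1:1. This is your strongest check. It should suppress the current and leave background unchanged on its own.
6. Overlay scaled current–voltage curves. PC2 rectifies slightly outward, while endogenous current decays during depolarization and diverges above about +25 mV.
7. Check that 100 mM KCl increases inward current and that permeability runs K⁺ > Na⁺ > Ca²⁺ > NMDG⁺, using 10 µM T16A(inh)-A01 to partly block chloride current.
8. Stain an extracellular tag in unpermeabilized cells.

These conditions come from one laboratory, which shook its oocytes continuously, so let your first batch confirm the timing.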